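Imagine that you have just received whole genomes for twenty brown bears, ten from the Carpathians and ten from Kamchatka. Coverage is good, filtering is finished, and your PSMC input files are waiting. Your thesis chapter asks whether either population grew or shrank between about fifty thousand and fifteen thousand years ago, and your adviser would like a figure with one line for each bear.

Give every bear three runs, and let each bear have its own winner. Write these down for `-p`: the unsplit `"4+25*2+4+6"`, the halved `"2+2+25*2+4+6"`, and the quartered `"1+1+1+1+25*2+4+6"`. Everything else stays put.

The winner is the run least troubled by a single recent interval shooting upward. You can measure that by dividing its population size by that of the higher interval beside it. There's no established pass mark. With three clean runs, take the unsplit one, and never mark down a broad swell.

Some of you will object that good scientists use identical settings throughout. But cutting up the first interval works both ways. It can take a phantom boom away from this bear and hand one to that bear. Your consistency lies in applying the same rule, and stating it. And if the halved and quartered runs agree? You still need the unsplit run, because cutting may have misled both.

Before announcing that Kamchatka differs, see whether it does so under matching patterns. Get a second opinion from SMC++ too, since we don't know that smoother means truer, and leave the last thousand or so generations alone.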